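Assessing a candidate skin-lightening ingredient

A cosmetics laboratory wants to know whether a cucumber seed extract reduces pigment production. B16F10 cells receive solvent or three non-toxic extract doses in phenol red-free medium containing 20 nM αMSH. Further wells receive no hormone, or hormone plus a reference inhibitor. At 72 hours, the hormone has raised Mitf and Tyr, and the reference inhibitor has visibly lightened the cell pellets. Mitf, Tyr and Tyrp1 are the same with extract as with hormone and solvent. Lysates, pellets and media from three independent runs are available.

Flat transcripts in monoculture can mislead when the aim is to find stimulators and the extract is given alone. With keratinocyte signals missing, an amplifier has nothing to act on, and a retest with a barely inactive αMSH dose is warranted. Here, however, every extract well contained 20 nM αMSH. The signal was present, and full stimulation is the usual condition for detecting inhibition. The standard analysis therefore applies without additional treatment groups.

1. Verify each run. Hormone should raise Mitf and Tyr above the hormone-free wells, as it has here. An unresponsive Tyrp1 does not invalidate the assay. Confirm that solvent was equal throughout and that the reference gene was stable.
2. Subtract reference Ct from target Ct to obtain ΔCt. Subtract the mean ΔCt of the hormone-plus-solvent wells to obtain ΔΔCt, and express the result as 2^(−ΔΔCt).
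3. Compare the extract doses with that stimulated control by ANOVA on ΔCt, treating run as a block and applying Dunnett's test. Give confidence intervals so that readers can see how large a reduction remains plausible.
4. Assay tyrosinase in the lysates by following L-DOPA oxidation at 475 nm. Measure melanin in both solubilized pellets and media at 405 nm. Correct for the extract's own colour with blanks, and divide by protein content. These measurements matter most to the decision, because an inhibitor can reduce pigment without altering transcription.
5. Express enzyme activity and melanin as percentages of the stimulated control, and confirm that the reference inhibitor lowered melanin. Look for a dose-dependent decline with viability preserved.

If melanin falls, pursue the extract as an inhibitor that leaves these transcripts unchanged at 72 hours. If pigment and enzyme activity are also flat, report that no inhibition of αMSH-stimulated melanogenesis was detected at the tested doses, and move to the next candidate. Either conclusion concerns mouse melanoma cells and does not establish what happens in human skin.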